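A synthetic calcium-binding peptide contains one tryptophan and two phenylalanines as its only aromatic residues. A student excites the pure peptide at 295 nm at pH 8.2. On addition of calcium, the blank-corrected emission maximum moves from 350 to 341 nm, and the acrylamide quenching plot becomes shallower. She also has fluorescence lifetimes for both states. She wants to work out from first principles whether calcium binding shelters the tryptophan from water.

A hasty reading would get exposure wrong if it credited tryptophan with light from another emitter, so the derivation starts with where the light comes from.

Emission adds. At 295 nm neutral tyrosine is barely excited, but tyrosinate absorbs and emits at 340-345 nm. The blank-corrected signal is therefore F = F(tryptophan) + F(tyrosinate).

The second term depends on the number of tyrosines and the ionized fraction of each, 1/(1 + 10^(pKa − pH)). At pH 8.2, this fraction is about 0.5% for the ordinary pKa of 10.5, but exceeds half if the fold lowers the pKa to 8. That is why a tyrosine-containing protein at this pH calls for measuring a tryptophan-free variant and, if that emits, isolating the site with 7-azatryptophan excited at 310 nm.

This peptide has no tyrosine, however, and phenylalanine is not appreciably excited at 295 nm. The second term is zero, neither extra preparation is needed, and the usual treatment follows.

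1. An excited tryptophan decays at a rate of 1/τ₀, where τ₀ is its lifetime without quencher.
2. Acrylamide at concentration [Q] adds a competing rate, kq[Q], where kq reflects how readily it reaches the residue.
3. Intensity is inversely proportional to the total decay rate, so unquenched over quenched intensity is F₀/F = 1 + kqτ₀[Q]. Two emitters would give an intensity-weighted initial slope, but here the slope belongs to one residue.
4. After correcting for dilution and acrylamide absorbance, fit the initial slope with and without calcium.
5. Divide each slope by the corresponding τ₀ to obtain kq, since a shorter lifetime alone would also flatten the plot.

If kq falls with calcium, it agrees with the shift to 341 nm, and the student can conclude that binding partly shelters the tryptophan.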